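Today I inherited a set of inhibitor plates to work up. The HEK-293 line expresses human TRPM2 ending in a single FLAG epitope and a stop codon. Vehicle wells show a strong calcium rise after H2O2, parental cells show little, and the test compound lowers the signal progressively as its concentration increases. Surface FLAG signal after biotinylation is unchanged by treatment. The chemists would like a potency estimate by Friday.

Could the tag be suppressing the channel? That happens with C-terminal triple HA, which leaves human TRPM2 on the surface but barely responsive, and is largely cured by stopping after one copy. This line carries one FLAG, which is reportedly tolerated, and my vehicle wells confirm that it responds. I can go straight to the fit.

I'll subtract the parental response, express each well as a percentage of vehicle, and fit a four-parameter logistic curve against log concentration. The chemists will get an apparent IC50 with its confidence interval.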